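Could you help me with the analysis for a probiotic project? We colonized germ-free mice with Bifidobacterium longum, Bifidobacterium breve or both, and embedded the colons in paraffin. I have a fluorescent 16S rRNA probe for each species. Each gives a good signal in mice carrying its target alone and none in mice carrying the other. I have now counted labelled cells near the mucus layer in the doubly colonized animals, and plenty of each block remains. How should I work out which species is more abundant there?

A probe count tells you how many cells were labelled, and two probes can label quite different fractions of their targets. Your controls do not exclude this in the mixed colons. Dividing by the summed counts would conceal missed cells and flatter the species that stains better, so you need an independent total.

1. Return to every block and cut four consecutive thin sections. Use them for the B. longum probe, a Bifidobacterium genus probe, the B. breve probe and a routine histological stain, in that order. The genus section matters most. Include it for every mouse, since losses may affect only some.

2. Do the same for several singly colonized mice of each kind. Species density divided by genus density estimates each probe's relative sensitivity.

3. Count cells per unit area in matching regions, excluding fluorescent food debris. Call the densities L for B. longum, B for B. breve and G for the genus.

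4. Stain some extra sections with the genus probe to learn how much counts vary through sampling alone.

5. For each mouse, report L/G, B/G and the unassigned fraction, 1 − (L + B)/G.

6. If L + B agrees with G within that variation, use L/(L + B). If it is clearly higher, look for cross-hybridization or a weak genus signal.

7. If it is lower, give the B. longum share as a range from L/G to 1 − B/G, with sampling error on top. Call a species more abundant only if its lower limit is clearly above half.

Please do not split the unassigned cells in proportion to the labelled ones, because they could all be one species. Divide by the control sensitivities only if these are steady between mice and the corrected densities add up to G. Failing that, keep the ranges and consider probing another rRNA region.

The ranges assume that no third species is present and that the genus probe sees both equally. You can check the latter against a DNA stain in your singly colonized mice.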